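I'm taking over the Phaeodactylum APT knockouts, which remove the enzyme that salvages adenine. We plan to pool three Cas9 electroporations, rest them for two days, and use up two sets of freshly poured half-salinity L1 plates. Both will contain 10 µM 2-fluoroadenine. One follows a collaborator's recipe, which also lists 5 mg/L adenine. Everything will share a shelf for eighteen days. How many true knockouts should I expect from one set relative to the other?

My instinct is to predict from a metabolic map and from how normal cells behave. Neither observes the population I care about, which is cells that have only just lost a gene and are now meeting a drug. Predictions made at that distance can get even the direction wrong.

The map says that the collaborator's adenine is useless to a knockout and might shelter unedited cells. Wild-type cultures say it's poisonous. On those grounds I'd expect that set to be no better, dismiss its extra colonies as escapes, and throw away real mutants.

What actually happens in this species is something I couldn't have derived. With 5 µg/ml adenine, substantially more knockouts are recovered on 10 µM 2-fluoroadenine, and selection remains effective. The mechanism is unknown, and there's too little evidence to quote a ratio.

So I expect the supplemented set to win, and I'll make it our default. To measure the margin, I'll spread equal shares of the pool on each set, along with guide-free controls that should stay blank. Then I'll restreak, genotype both alleles, and compare confirmed knockouts per cell plated. General viability gets checked on plain agar, where adenine can't depress it.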